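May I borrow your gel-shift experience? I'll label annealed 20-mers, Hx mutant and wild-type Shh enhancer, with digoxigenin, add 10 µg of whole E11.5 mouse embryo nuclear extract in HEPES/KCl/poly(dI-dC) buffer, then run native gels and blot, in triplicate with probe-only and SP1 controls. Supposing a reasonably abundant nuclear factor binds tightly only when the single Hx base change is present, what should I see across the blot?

On a native gel, a free 20-mer runs far ahead, while protein-bound probe lags, and the digoxigenin reveals both. So your probe-only lanes should each show one fast band. With extract, an abundant, tightly binding factor should carry some mutant probe into a distinct, slower band.

Now, crude extract contains plenty of proteins that stick to any DNA, so could they fake that? They would have to prefer the mutant, yet your probes are the same length and differ by only one base pair. Indiscriminate binders will treat them alike, and the poly(dI-dC) should soak up most of them anyway. Whatever remains will give matching bands or a faint smear with both probes, as will factors recognising their shared sequence.

I'd therefore expect a clear extra shifted band in the mutant-plus-extract lanes in all three replicates, absent at that position with wild type, alongside any shared bands. Free probe should remain near the bottom, perhaps somewhat depleted for the mutant. The SP1 control should give its own shift, confirming that the binding conditions and detection work.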